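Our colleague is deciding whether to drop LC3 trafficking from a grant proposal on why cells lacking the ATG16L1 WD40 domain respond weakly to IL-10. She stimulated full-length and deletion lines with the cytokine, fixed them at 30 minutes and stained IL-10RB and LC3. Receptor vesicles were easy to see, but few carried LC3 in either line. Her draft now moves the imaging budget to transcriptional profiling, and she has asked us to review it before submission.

Stimulating with cytokine and counting overlap is the customary test, but it cannot distinguish no delivery from rapid passage. IL-10RB probably spends little time with LC3, so functional and defective cells both look nearly negative. With the full-length control at background, these images cannot justify dropping the aim.

She should repeat the comparison after bafilomycin A1 pretreatment, which slows turnover and allows WD40-dependent overlap to show. The drug's inhibition of V-ATPase-driven lipidation is no reason to avoid it here, since not every WD40 function shares that sensitivity.

A sensible start is 75–100 nM for one to two hours, followed by 30 minutes with 50 ng/ml IL-10 plus drug. The best timing is not established, so she should adjust it on these two lines. She should compare the LC3-positive fraction of receptor vesicles per cell, list vesicle totals separately, and check background with drug-only wells and a shifted channel.

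Clear separation would support keeping the aim, although it would not prove that altered trafficking causes the weak response. Until then, the budget should stay where it is.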